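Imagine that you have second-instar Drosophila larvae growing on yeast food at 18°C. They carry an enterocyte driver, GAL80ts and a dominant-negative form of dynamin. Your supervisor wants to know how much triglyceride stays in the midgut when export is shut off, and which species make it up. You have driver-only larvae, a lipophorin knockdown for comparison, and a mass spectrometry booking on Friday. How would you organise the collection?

Most of you would warm the larvae a day ahead, to lift GAL80ts repression fully. But the decision that matters most here is to harvest early, at around 6 hours. Droplets rise within 3 hours, fill most of the posterior midgut by 6, and are strongly reduced by 24. After a day, you might measure no increase, or even a decrease.

Why? Stored lipid changes at a rate equal to uptake plus synthesis, minus export and consumption. Export seems to require endocytosis of lipid transfer particle, so it stops quickly. Dynamin also helps with some delivery to the cell surface, so uptake may fail later. That explanation has not been tested.

First, run a pilot on your own stage and food. Shift to about 29°C and stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, treating driver-only larvae identically. Our timings come from qualitative imaging, and the exact peak is unknown.

Second, take the earliest time that looks like your lipophorin knockdown. If you cannot run a pilot, take 6 hours.

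Third, keep the larvae at 18°C until they are nearly at harvest stage, then put them on prewarmed food. Stagger the pools so that each is dissected after the same interval.

Fourth, measure total triglyceride in spare guts to set the amount of internal standard. You should expect an increase, but pictures cannot give you its size. Normalise your final values to polar lipid.

Fifth, stain siblings at harvest. If you have antibodies, look for lipid transfer particle piled up at enterocyte boundaries, with lipophorin distribution unchanged. Sparse droplets should send you to earlier times first.

Finally, remember that depleting lipophorin, lipid transfer particle or microsomal triglyceride transfer protein gives lasting retention. Your reference guts have been blocked much longer, so compare species proportions as well as totals.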